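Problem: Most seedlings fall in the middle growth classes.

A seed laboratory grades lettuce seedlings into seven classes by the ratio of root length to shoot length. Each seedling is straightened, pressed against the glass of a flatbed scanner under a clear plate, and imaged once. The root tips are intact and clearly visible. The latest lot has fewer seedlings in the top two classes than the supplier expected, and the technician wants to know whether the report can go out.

A hurried diagnosis of foreshortening would wrongly explain away short roots as an imaging error. That error arises when a structure is free to tilt toward or away from the lens, as a tusk is in a photograph of a live animal. Its apparent length shrinks by the cosine of the tilt, often unnoticed, and it can drop into a lower class. Such subjects call for comparing many views or merging classes.

These seedlings were pressed against the glass. Root and shoot both lie in the image plane, where the tilt is essentially zero and its cosine is one. A single scan is enough, and further scans would offer no better angle.

Action: Complete the grading as usual. Measure each root and shoot from their junction, divide root length by shoot length, and apply the established boundaries. Keep all seven classes and report the count in each, along with the total examined. Send the report without an upward adjustment or a warning about viewing angle.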